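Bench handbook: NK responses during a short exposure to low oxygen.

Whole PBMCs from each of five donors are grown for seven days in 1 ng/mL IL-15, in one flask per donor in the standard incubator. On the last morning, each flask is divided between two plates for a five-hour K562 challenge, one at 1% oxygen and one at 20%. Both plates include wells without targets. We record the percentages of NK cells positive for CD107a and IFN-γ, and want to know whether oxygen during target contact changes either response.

The usual approach is to divide the hypoxic response by the normoxic response and read a value below 1 as suppression. Its flaw appears when the arms have spent a week at different oxygen levels. Normoxic NK cells then divide and lose cytokine output while hypoxic cells barely divide, which probably explains why IFN-γ suppression seen on day 3 reverses by day 7.

Here, both plates come from one flask on the morning of the assay. They share the same division history, and five hours is too short for that to diverge appreciably. Keep the day 7 harvest and use the ordinary paired comparison.

1. Mix and count each flask, then give both plates equal numbers of viable cells. This ensures that they start with the same NK population.
2. Equilibrate the assay medium at each oxygen level beforehand. Dissolved oxygen changes slowly and could otherwise remain high for much of the challenge.
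3. Add targets at the same ratio to both plates, along with CD107a antibody. Add secretion inhibitors on the same schedule, because timing affects how much signal accumulates.
4. Hold each plate at its assigned oxygen level for all five hours, since this is the only exposure being tested.
5. Stain the plates together and gate on live CD3-negative, CD56-positive cells. Shared handling keeps staining differences out of the comparison.
6. For each donor and marker, calculate (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). The subtraction removes each plate's background.
7. Report both arms and the ratios with a confidence interval across donors, because donors are the independent replicates.

Read a ratio consistently below 1 as acute suppression of that response. No earlier harvest or matching by division count is needed. The conclusion covers oxygen during the challenge, and any claim about killing would need a measurement of target death.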